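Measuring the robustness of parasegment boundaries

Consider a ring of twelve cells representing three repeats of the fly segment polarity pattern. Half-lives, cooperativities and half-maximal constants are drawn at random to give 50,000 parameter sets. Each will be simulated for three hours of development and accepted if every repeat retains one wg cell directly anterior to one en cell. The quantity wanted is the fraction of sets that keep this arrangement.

This fraction depends strongly on how the unstriped genes begin. Seeding wg and en over a blank background omits the earlier expression of ci and ptc. While CN climbs from nothing, en can escape repression, and a set capable of holding the boundary settles elsewhere. The score can come out several times lower.

Compute a background for each of the 50,000 sets. In a single cell lacking EN and HH, solve

d(ci)/dt = d(CI)/dt = d(CN)/dt = d(ptc)/dt = d(PTC)/dt = 0.

Apply a root finder from several guesses, because oscillations can make the end of a time course misleading. Place the result in the nine cells outside the en stripes, leaving these species at zero in the other three. Set wg and WG to 1 in the wg cells, and en and EN to 1 in the en cells. All else, hh included, begins at zero.

Give the fractions from the blank and prepared starts together. The prepared start is an approximation that lies nearer the target, and its advantage varies between models.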